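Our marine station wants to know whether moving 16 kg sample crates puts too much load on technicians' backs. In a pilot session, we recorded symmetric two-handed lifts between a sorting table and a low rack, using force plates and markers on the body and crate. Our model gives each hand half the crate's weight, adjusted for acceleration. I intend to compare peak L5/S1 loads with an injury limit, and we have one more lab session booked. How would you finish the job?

Use that session to measure hand forces before making any comparison with a limit. Weight passes gradually between furniture and hands, whereas your model assigns it all to the hands at once. In the first and last quarters of handling, this tends to exaggerate spinal peaks by up to roughly 25%, making pickup peaks early and placement peaks late. Welding a detailed crate model to the hands won't cure it.

1. Fit six-axis load cells to both handles and record them simultaneously with ground reactions. Use the crate markers to transform forces, moments and application points into laboratory coordinates. Apply these as external loads throughout the cycle, without also adding the crate's mass.

2. For the pilot recordings, find pickup and placement from the crate's vertical trajectory. A crate can start moving before the hands fully support it.

3. Cut each handling phase into quarters and extract early and late peaks separately. Label modelled peaks in the outer quarters provisional, however well they repeat.

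4. With measured ground reactions applied, plot the vertical pelvis residual, the artificial force needed to balance the model. Its peak should be below 5% of peak net external force, and its root-mean-square (RMS) below 5% of RMS net external force. Pay most attention to the peak, because RMS can pass despite a large, brief error. Distrust spinal loads wherever the residual spikes.

5. Report the middle half with more confidence, but never as the task maximum. Describe unverified transfer peaks as uncertain in size and timing, and more likely high than low. Base your safety comparison on the instrumented lifts, making sure that output and limit describe the same quantity, since resultant force differs from compression.

Please don't just subtract 25%, as some peaks may be nearly right. The evidence is thin and other labs' results are mixed, so process your new lifts both ways to see how much it matters for your task.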